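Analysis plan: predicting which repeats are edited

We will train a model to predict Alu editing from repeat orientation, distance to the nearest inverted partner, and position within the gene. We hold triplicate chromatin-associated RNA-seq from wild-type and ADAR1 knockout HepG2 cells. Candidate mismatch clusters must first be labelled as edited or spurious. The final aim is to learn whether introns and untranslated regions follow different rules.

We will first generate an ADAR1/ADAR2 double knockout and take all training labels from it. ADAR2 alone can support close to half of clustered editing, predominantly in introns. Labelling survivors of ADAR1 loss as spurious would fill the negative class with edited intronic repeats, and the model would learn a regional difference that we had created.

Wild-type clusters will be recounted in each genotype as E = G/(A+G). Those losing at least 85% of their signal in the double knockout will be positives, and those essentially unchanged will be spurious. Intermediate and poorly covered clusters will be withheld.

The single knockout will supply only an annotation of ADAR1 dependence, [E(wild type) − E(single)]/[E(wild type) − E(double)], summarized by gene region.

Published findings on residual editing are inconsistent, so we will test for it in HepG2. We will call clusters independently in both knockouts and compare editing-type transitions with C-to-T and G-to-A controls.

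If the double knockout proves unobtainable, persistent clusters will remain unlabelled unless a genomic variant or misalignment explains them.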